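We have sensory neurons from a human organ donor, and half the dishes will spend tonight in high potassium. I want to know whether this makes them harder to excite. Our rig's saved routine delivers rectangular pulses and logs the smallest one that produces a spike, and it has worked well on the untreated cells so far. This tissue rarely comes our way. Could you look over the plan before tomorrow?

That routine could report "no effect" in neurons that have lost sustained firing, because an abrupt onset probably outruns sodium channel inactivation. Slow depolarization is the harder test.

Alongside your pulses, give each neuron 1 s ramps, adding 100 pA per sweep up to 10 nA. Check that most controls fire. Compare the ramp current needed for spiking, entering cells that fire only to pulses as censored at the ceiling. Report their proportion too, although human evidence for that measure is thin. Finally, extend pulses to four times their rheobase and count spikes.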